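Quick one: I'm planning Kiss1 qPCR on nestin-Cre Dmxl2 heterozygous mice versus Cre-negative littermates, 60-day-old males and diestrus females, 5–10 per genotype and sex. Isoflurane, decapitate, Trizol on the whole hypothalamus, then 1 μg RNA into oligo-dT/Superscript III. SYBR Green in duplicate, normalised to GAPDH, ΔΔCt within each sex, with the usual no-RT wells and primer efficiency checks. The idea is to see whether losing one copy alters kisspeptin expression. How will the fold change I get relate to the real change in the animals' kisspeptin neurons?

Hypothalamic Kiss1 mRNA comes mainly from two populations, one in the arcuate nucleus, where sex steroids suppress it, and one in the AVPV and adjoining periventricular region, where estradiol raises it. The AVPV population is substantial in females and small in males. Homogenising the whole hypothalamus adds their transcripts together, and GAPDH scales that sum to the tissue as a whole.

Your fold change will therefore be an average of the regional changes, weighted by each region's share of Kiss1 mRNA in controls. In males it should track the arcuate reasonably well. In females it may represent neither population. If the AVPV supplied, say, 40% of the transcript and halved while the arcuate held steady, you would get 0.8, which is easy to miss with 5–10 mice. If the mutants also had lower estradiol and arcuate expression rose by a third, you would get about 1.0 despite both populations changing. Matching at diestrus reduces cycle noise but doesn't prevent that cancellation.

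I'd cut separate rostral and mediobasal blocks, or punch the two regions from slices, and run the same qPCR on each, at least in females. If a region differs, in situ hybridisation will tell you whether it has fewer Kiss1-expressing neurons or less message per neuron.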